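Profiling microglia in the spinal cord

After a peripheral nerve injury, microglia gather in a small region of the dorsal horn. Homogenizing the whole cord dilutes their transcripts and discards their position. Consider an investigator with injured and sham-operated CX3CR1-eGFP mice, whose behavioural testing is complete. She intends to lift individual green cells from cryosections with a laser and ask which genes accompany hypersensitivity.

A quick look at fresh-frozen sections could yield the wrong verdict: the cells are dim, so the cord must need fixing. Acting on that verdict would give less RNA, of poorer quality. In mouse brain, sucrose alone keeps strongly labelled cells distinguishable through dehydration while allowing RNA integrity numbers above 8.

To try this in cord, flush the circulation with 20 ml of phosphate-buffered saline (PBS) and then 20 ml of 20% sucrose in PBS. Leave the unfixed tissue in chilled 30% sucrose in PBS overnight, freeze it in isopentane at −40 °C and store it at −80 °C. Section at 8 µm. Give frozen slides one minute apiece in 70%, 95% and two changes of absolute ethanol, followed by two five-minute changes of xylene. Vacuum-dry for an hour or more, and capture during the next three hours.

Success in brain does not guarantee success in cord. Inspect a completely dry test section and measure RNA integrity in what remains after capture. Reserve fixation or rapid antibody staining for a failed test.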